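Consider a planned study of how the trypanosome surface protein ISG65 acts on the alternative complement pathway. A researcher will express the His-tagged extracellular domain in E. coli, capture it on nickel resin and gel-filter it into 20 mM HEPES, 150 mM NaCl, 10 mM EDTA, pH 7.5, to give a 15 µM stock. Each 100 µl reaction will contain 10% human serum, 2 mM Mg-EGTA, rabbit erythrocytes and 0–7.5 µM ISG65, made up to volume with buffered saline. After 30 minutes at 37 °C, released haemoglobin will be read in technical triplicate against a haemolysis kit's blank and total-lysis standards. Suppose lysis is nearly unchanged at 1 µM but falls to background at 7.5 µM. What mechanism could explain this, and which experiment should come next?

The alternative pathway haemolysis assay was designed for serum in a defined buffer, and it relies on test additions leaving magnesium available for factor B to bind C3b. This stock does not. Reaching 7.5 µM takes 50 µl per reaction, bringing 5 mM EDTA against roughly 2.1 mM total magnesium. Unlike EGTA, EDTA binds magnesium tightly, so the convertase cannot form. At 1 µM, EDTA is only 0.67 mM, leaving enough magnesium for lysis. The kit's blank and total-lysis standards would reveal none of this.

Nonspecific protection by added protein is much less plausible. ISG65 contributes roughly 0.3 mg/ml against about 7 mg/ml of serum protein, far too little to abolish lysis through bulk effects.

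The likeliest mechanism is therefore magnesium chelation by the storage buffer, which masks any real ISG65 activity. The next experiment should compare matched volumes of protein-free gel-filtration buffer with ISG65 exchanged into EDTA-free HEPES saline. The original buffer alone should reproduce the block, and about 5 mM extra magnesium should reverse it. Only inhibition that survives buffer exchange would justify C3b-binding or convertase studies.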